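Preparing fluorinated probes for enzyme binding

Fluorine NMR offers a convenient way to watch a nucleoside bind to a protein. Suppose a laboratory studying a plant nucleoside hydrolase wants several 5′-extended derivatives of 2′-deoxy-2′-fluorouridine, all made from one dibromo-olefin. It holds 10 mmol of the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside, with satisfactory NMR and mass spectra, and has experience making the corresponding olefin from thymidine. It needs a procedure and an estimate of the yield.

The natural first attempt is to detritylate, oxidize and olefinate just as for thymidine. With 2′-fluorouridine or 2′-O-methyluridine, this can give mostly a very polar product that neither heat nor time converts. The 2′-substituent may favor a sugar pucker that lets uracil react with the aldehyde, although this is unproven. The decisive step is to benzoylate N3 while the 5′-hydroxyl is still masked, since a free hydroxyl would be esterified too.

1. Stir the tritylated nucleoside with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature, then work up.
2. Detritylate for one hour with 3% trichloroacetic acid in dichloromethane containing triethylsilane (3 equivalents). Wash with bicarbonate and chromatograph.
3. Confirm by NMR that the imide NH is absent and a benzoyl carbonyl appears near 168–170 ppm.
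4. Behind a shield, oxidize with IBX (2.5 equivalents) in acetonitrile for two hours in an 85 °C bath. Chill, filter and coevaporate with dry acetonitrile.
5. Premix CBr₄ (2 equivalents) and PPh₃ (4 equivalents) in dichloromethane for 30 minutes at 0 °C. Add the crude aldehyde dropwise and stir for two hours at room temperature.
6. After aqueous workup, precipitate phosphine oxide in cold ether and chromatograph with hexane and ethyl acetate.
7. Look for a vinyl doublet near 6.25 ppm (J ≈ 9 Hz) in CDCl₃ and a 1:2:1 dibromide pattern in the mass spectrum. The benzoyl adds 104 g/mol.

Expect to keep about two thirds of the material through benzoylation and detritylation, and about half of that through oxidation and olefination. The full 10 mmol should thus provide around 3.5 mmol. Run a small portion first, and if it gives mainly polar material, check that the benzoyl survived before changing any conditions. Other bases, sugars or silyl groups require their own pilots.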